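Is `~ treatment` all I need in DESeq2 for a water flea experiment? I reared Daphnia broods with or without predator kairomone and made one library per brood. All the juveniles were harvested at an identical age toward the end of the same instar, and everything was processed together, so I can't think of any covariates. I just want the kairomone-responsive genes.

You also need molt phase. Age-matched broods can separate into molt sub-stages that outweigh the kairomone, and an uneven split between treatments creates false hits regardless of replication. Overlay kkv and nvd1, both high in premolt, on your PCA. If they reveal sub-stages, compare only inside those with both treatments replicated. Otherwise, keep every brood. Then define `phase` as PC1 of those two genes' variance-stabilized counts, and run the likelihood-ratio test with full model `~ phase + treatment` and reduced model `~ phase`. Confirm that the groups overlap in phase, or the two effects are inseparable.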